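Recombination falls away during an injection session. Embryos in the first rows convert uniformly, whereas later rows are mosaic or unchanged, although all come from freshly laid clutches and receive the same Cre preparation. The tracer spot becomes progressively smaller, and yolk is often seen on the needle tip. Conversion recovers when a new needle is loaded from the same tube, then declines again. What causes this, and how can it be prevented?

The needle is progressively clogging, most likely with yolk, so each pulse delivers less Cre. The shrinking tracer spot shows that the volume is falling, and recovery with a new needle from the same tube shows that the preparation is still active.

Start with the balance pressure. If it is too low, capillary action draws yolk and medium into the tip between injections, blocking it and diluting the mix. Raise it until a barely visible trace of tracer escapes when the tip is in the medium. Orient embryos so that the needle enters the cell directly, without crossing the yolk, and withdraw promptly. A clean, angled tip with an opening of about 5 to 10 µm helps. Keep it submerged during pauses, because protein dries there quickly in air.

Aggregated protein can also contribute. Spin the mix at full speed for 5 to 10 minutes at 4°C, load from the top, and keep the remainder on ice. To distinguish the two, fire a fresh needle a hundred times into medium without touching an embryo, measuring the drop in oil before and after. Steady output implicates yolk, whereas falling output points to aggregates or a pressure leak. In that case, check the holder seal and make sure the diluent contains enough salt to keep Cre soluble.

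During a session, watch the tracer in every embryo and measure the drop every 30 to 50 injections. A 1 nL drop is about 125 µm across, and at 100 µm you have already lost half the dose. When it shrinks, give a clearing pulse away from the embryos, gently brush off the yolk and remeasure. Replace the needle if that fails, since raising the pressure risks an overdose when the plug clears.

If clogging persists, pull several needles beforehand and change them routinely, just before the row where conversion usually drops. Keeping rows in separate dishes lets you discard a doubtful batch without losing the good embryos.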